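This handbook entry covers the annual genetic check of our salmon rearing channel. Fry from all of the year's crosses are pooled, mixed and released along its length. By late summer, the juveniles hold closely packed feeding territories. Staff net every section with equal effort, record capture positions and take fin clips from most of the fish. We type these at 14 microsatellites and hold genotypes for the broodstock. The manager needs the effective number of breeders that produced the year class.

Use the standard sibship analysis, with relatives left in.

1. Confirm in the stocking log that the fry were mixed. Dense sampling of territorial animals needs special handling when young remain with their families, as in wolf packs. There, close kin are thinned within about one home range and the result is checked against demography, because wider thinning can lower the estimate substantially. Our fish take up territories after mixing, so a netted section is not a family group and there is no distance to tune.

2. Keep to one year class. The question concerns a single spawning season, and adding others would change what the estimate means.

3. Remove failed genotypes and repeat captures. A fish entered twice can appear to be a pair of full siblings and pull the estimate down.

4. Retain all other fish, including siblings caught side by side. Their frequency is the signal being measured: when a few parents produce most survivors, siblings are common and the effective number really is low. Deleting them would hide this. If the dataset is too large to run, subsample at random, keeping a sample at least of the same order as the expected estimate.

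5. Run COLONY's full-likelihood method with the broodstock as candidate parents and the lab's genotyping error rates. Allow polygamy for either sex if its members were used with several partners, so that half siblings can be recognised.

6. Repeat with different random seeds. Agreement suggests that the search has converged, while disagreement calls for longer runs.

7. Compare the inferred families with the crossing records. Pairings that were never made point to labelling, genotyping or assignment errors.

8. Report the estimate, confidence interval and sample size. Label it as the effective number of breeders for that year, since one year class does not cover a whole generation.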